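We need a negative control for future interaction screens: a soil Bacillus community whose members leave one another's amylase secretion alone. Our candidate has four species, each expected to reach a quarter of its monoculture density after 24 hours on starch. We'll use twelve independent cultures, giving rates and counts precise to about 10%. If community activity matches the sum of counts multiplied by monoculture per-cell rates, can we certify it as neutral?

Apparent agreement often raises fears of noisy data, but your precision would expose any large discrepancy. My concern is that the reference value shrinks in direct proportion to the populations. When output is already at its upper limit, numbers can drop considerably with little effect. A proportional prediction is then too low, and a real loss can bring the measurement down to meet it.

Imagine that each species gives 20 units alone. Your calculation predicts 5 apiece, or 20 altogether. If all four remain on their plateaus at quarter density, a neutral community should give nearly 80. A reading of 20 would mean that about three quarters of the activity was missing from the very community you certified. A truly neutral one would be rejected as stimulated.

Amylase can saturate with population size in these bacteria, so agreement with per-cell scaling can't establish neutrality. Culture each of the four separately to final densities running from below its community count to its full monoculture count, without changing starting starch or harvest time. Fit a saturating curve to each and compare it with a proportional line. Verify that mixed supernatants give additive rates, then total the curves at the community counts.

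Keep the plain monoculture sum as your benchmark, since its distance from that total shows what competition alone costs. Accept the control only if observed activity matches the total from the curves, within acceptably narrow fitting and counting errors.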